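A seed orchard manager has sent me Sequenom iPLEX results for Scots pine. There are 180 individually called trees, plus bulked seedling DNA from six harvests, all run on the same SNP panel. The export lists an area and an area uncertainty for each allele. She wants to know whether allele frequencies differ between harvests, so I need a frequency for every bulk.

Absent alleles often pick up a little area, so raw ratios scatter homozygotes inward. I'll first subtract each peak's uncertainty from its area, giving x for A and y for B. After dropping assays with x + y below about 3 and zeroing negatives, I'll calculate p = atan2(y, x)/(π/2). Homozygotes should tighten while heterozygotes barely move, though evidence is limited, so I'll plot both versions. Then I'll interpolate each bulk between that SNP's AA, AB and BB means, scored 0, 0.5 and 1, clamping beyond them. Correcting only heterozygotes would leave displaced homozygotes uncorrected.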